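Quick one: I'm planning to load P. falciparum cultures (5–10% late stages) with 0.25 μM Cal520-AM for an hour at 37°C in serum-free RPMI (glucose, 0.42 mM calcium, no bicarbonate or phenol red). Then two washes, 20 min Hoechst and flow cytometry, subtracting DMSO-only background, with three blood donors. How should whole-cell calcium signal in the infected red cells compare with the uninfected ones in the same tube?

I start from the uninfected red cell, which has no organelles to store calcium and pumps its free calcium down to a few tens of nanomolar. With Cal520's dissociation constant near 320 nM, it should be dim. A late-stage infected cell admits more calcium and contains a parasite with calcium-rich compartments that an AM dye can reach.

Could the 0.42 mM calcium in the medium determine the comparison? It is about a third of the ionised level in plasma, but still thousands of times the cytosolic level, and it is the usual RPMI concentration in which these parasites grow. Both populations share the tube and have glucose to run their pumps. I would expect to need near depletion to erase the difference, so this concentration might affect its size but hardly its direction.

I also wonder about the dye itself. Parasite esterases may increase loading, and haemoglobin digestion may reduce absorption of the light. DMSO subtraction corrects neither, and Cal520 isn't ratiometric. These effects could appreciably enlarge the ratio, but they run in the same direction as the real calcium difference.

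So I expect the Hoechst-positive infected cells to give a clearly higher background-subtracted signal than the uninfected cells, most strongly in late stages, with any rings closer to the uninfected level. I would report that as higher whole-cell Cal520 fluorescence, including the parasite's compartments, without converting it into a fold change in host cytosolic calcium.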